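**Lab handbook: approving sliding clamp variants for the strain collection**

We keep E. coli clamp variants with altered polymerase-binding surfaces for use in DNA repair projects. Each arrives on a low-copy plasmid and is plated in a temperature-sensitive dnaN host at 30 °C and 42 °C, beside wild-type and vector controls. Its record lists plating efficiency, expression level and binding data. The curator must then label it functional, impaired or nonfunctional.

1. Retest every variant, including good complementers, with chromosomal dnaN repressed or inactivated by deletion. The clamp is a dimer, and resident subunits can apparently prop up a variant that cannot support life alone. Conversely, heat-inactivated protein may retain partners and make a weak binder look worse despite equal expression.
2. Confirm removal with a blot that tells the clamps apart, since leftover protein could preserve either bias.
3. Keep the plasmids identical so that only the host changes. Include a partly defective normal binder, if available, as a reference expected to score similarly.
4. Plate at both temperatures to expose the variant's own heat sensitivity.
5. Repeat any activity assays in this host, because they are equally vulnerable.
6. Compare hosts at 42 °C. If weak binders alone recover, re-express the temperature-sensitive clamp to test competition. If rescue disappears, suspect a hidden defect.
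7. Assign labels from the host lacking resident clamp, but record both scores. Labs report bias in opposite directions, and the clamp evidence covers only hidden defects, so check each variant.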